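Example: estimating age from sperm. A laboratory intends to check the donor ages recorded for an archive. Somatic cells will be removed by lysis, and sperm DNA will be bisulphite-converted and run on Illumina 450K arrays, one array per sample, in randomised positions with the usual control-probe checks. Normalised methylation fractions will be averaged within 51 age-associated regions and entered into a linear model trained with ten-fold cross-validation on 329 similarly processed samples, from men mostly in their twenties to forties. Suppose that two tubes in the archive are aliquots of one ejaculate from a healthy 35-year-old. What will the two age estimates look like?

Suppose your two tubes came back many years apart although the control probes passed. The first suspect would be measurement variation at the age-associated sites, which those probes do not directly test. Individual methylation fractions typically vary by roughly one to three percentage points between arrays, which is appreciable beside a year of ageing. However, you average probes within regions and then combine 51 regions, so much of the independent noise cancels. A large discrepancy would need a coordinated shift aligned with the model's weights. Conversion checks and normalisation limit such shifts, and training on 329 similarly processed samples discourages reliance on unstable regions. I would expect the remaining noise to be roughly a year.

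The other step those probes cannot see is somatic cell removal. One tube would need to retain appreciably more somatic DNA than the other. Both start with the same cell mixture, and a healthy man's ejaculate is usually dominated by sperm even before lysis, so that is unlikely. His age also lies well inside the training range, where shrinkage towards the mean matters little.

You should get two similar estimates in the mid-thirties, probably within roughly one to two years of each other and within a few years of 35. Both may fall on the same side of his true age, because they share his individual departure from the average methylation pattern. One array per sample should be adequate for flagging substantial errors in recorded age, though not errors of a year or two.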